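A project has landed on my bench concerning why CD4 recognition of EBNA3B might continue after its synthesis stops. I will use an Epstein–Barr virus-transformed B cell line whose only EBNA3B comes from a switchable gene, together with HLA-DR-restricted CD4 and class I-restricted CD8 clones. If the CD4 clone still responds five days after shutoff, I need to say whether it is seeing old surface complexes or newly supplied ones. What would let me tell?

EBNA3B is a stable protein, so turning off its gene leaves a reservoir. A lingering response alone cannot separate old complexes from replacements.

I will clear the surface with 0.131 M citric acid and 0.066 M Na2HPO4, pH 3.1, for 20 minutes on ice. In these B cells, that removes detectable class II and class I epitopes and leaves the cells able to present again. I will treat parallel cultures at shutoff and 48 hours later, neutralise, wash and reculture. Samples fixed immediately and daily will be tested beside untreated and antigen-negative cells.

In this system class II recovers substantially after either treatment, while class I recovers transiently after the first and barely after the second. Recovery points to existing protein, including EBNA3B from neighbouring cells.

My supervisor will ask, "How much can we trust this, and what if it doesn't work?"

It works for several HLA-DR epitopes from EBNA1 and EBNA3B, but another allele needs checking. With expression on, I will compare mock, one-to-three-minute and 20-minute treatments immediately and two days later. Death or failed recovery means trying gentler conditions, and residual recognition means adjusting exposure. I will adopt the mildest treatment giving survival, loss and return.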